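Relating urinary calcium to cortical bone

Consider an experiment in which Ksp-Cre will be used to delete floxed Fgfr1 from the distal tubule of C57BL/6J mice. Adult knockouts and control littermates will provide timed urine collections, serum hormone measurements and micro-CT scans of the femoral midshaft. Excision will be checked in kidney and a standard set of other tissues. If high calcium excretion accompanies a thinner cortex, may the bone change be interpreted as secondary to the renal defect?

The choice of driver matters here. Deleting Fgfr1 with γGT-Cre often produces tail and vertebral malformations of unknown origin, with weak evidence of spinal excision, so length and whole-body density may be confounded. This experiment uses Ksp-Cre, which with the same gene leaves spine and tail normal and gives no detectable excision across a wide range of other tissues.

The usual analysis therefore applies. Confirm renal deletion, compare calcium excretion and cortical thickness between genotypes, and report the hormones alongside. It is reasonable to interpret the thinner cortex as secondary to renal calcium wasting.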